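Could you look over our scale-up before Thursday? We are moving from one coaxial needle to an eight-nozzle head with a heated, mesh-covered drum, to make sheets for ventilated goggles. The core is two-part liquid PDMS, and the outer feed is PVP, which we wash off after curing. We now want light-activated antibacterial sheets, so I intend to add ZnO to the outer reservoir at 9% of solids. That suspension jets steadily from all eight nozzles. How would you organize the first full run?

Leave ZnO out of the reservoir and attach it once the sheets are cured and washed. Spun around liquid PDMS, it can leave a practically airtight film after the PVP dissolves, however steady the jets.

Collect at 100 °C, hold that temperature for 24 hours, and give three ethanol rinses. Submerge each supported sheet in isopropanol containing 0.1–0.35 mg/mL ZnO, totaling 4–14% of the membrane's weight. Illuminate for two hours (365 nm, 5 mW/cm²), rinse and dry. Since your rig is new, confirm finished airflow against several ZnO-free sheets.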